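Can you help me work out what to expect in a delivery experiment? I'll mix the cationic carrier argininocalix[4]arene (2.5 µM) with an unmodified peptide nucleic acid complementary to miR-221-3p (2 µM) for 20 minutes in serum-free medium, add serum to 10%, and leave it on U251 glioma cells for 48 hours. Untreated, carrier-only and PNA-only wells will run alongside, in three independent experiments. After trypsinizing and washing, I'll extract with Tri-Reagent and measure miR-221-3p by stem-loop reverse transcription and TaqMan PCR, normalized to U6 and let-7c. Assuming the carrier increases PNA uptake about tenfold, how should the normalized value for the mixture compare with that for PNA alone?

Unmodified PNA enters cells poorly, so PNA alone should leave miR-221-3p near the untreated level. Tenfold greater uptake provides much more PNA to bind the microRNA, and the stable duplex is a poor template for stem-loop reverse transcription.

The mixture might also depress microRNA signals generally, through toxicity or altered RNA recovery. A shared loss would largely cancel against let-7c, so a false decrease would require a substantial preferential loss of miR-221-3p. That is unlikely without sequence recognition. Carrier-only wells test the carrier's contribution, and a general microRNA loss would show as let-7c falling relative to U6.

One difference does not cancel: the mixture-treated cells bring more PNA into the lysate. Trypsinizing and washing remove much of the surface material, but endosomal PNA could bind its target after lysis. This could exaggerate the decrease, but would not reverse it.

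The mixture should therefore give a clearly lower normalized miR-221-3p value than PNA alone, with both single-component treatments near untreated. The decrease need not be tenfold, because it depends on PNA availability and target saturation. It measures loss of detectable miR-221-3p, and a claim of functional inhibition inside cells would need a target readout, such as increased p27.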